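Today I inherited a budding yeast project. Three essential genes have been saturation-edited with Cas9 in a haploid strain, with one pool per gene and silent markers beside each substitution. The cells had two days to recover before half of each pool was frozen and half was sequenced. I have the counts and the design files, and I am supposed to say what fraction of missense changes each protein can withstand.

What does a read prove at this stage? It shows that the edit was made, but the cell could have been living on leftover protein. The three genes may exhaust that reserve at different speeds, so I cannot assume the overestimate cancels between them.

I need more growth. I will revive the pools overnight, take a baseline, and keep triplicate cultures in exponential phase, carrying about 1,000 edited cells per variant through each dilution. Adding up log2(final OD/starting OD) will give me generations, and I will collect cells at 5, 10 and 15.

With depth per variant matched, I will follow the share of edits under roughly ten reads, requiring the silent markers in each read. Once that share has largely stopped rising for every gene, I will use one common time point to calculate detected substitutions over designed substitutions.

Fifteen generations is a guess borrowed from a few bacterial genes, so my yeast curves may demand longer. I will also flag steadily declining survivors, since extra growth can remove slow but viable mutants.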